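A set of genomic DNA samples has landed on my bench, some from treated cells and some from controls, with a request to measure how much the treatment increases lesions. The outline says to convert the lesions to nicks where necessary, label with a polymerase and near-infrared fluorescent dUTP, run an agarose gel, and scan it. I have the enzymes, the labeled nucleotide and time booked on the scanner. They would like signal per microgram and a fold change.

A quick load-and-scan result could overstate incorporation and understate the treatment effect. Fluorescent impurities in the dUTP stock can end up at the same gel position as genomic DNA, so even an isolated, tidy band may be real signal plus background. If that background matched the control's real signal, a threefold rise would appear twofold. A standard curve would simply convert the unwanted fluorescence along with the rest.

So the essential addition to the outline is a P30 gel-filtration spin column for every stopped reaction, controls included. DNA flows through while small molecules stay behind. Here is my order of work.

1. I choose Atto680-dUTP if I have 100–500 ng per reaction, or the much brighter CF680R-dUTP if I have less.
2. I set up samples alongside no-polymerase and no-DNA controls, all with the same full dye amount. If the lesions are ribonucleotides, I combine RNase HII digestion and labeling in one tube and make a partner without RNase HII.
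3. I stop and column-purify everything, keeping unpurified copies of the controls for each dye batch.
4. I measure DNA after purification, as losses vary, and run the gel with a dye calibration.
5. I inspect the controls. A genomic-position band without DNA means comigrating impurity, and the no-polymerase lane also reports sticking to DNA. Unless both are nearly blank after cleanup, I purify again.
6. I calculate (sample intensity − no-polymerase intensity) / (calibration slope × micrograms in the band), then subtract the partner without RNase HII where relevant.
7. I test linearity using different proportions of lesion-rich and control DNA at one total mass.

Several labels can enter each nick, so absolute counts would need a standard of known nick density. The impurity evidence is narrow, covering CF680R-dUTP consistently and some Atto680-dUTP batches, on agarose only. Whatever stock I use, I will drop the column only if its unpurified controls are negligible beside my faintest sample.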